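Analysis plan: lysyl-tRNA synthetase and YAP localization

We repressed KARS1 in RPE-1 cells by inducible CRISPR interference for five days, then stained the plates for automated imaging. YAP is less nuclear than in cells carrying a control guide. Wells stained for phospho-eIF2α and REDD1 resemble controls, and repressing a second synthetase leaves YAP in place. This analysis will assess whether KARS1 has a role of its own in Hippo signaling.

Interpretation will wait for a day-five measurement of protein synthesis with every guide. Prolonged synthetase loss can remove most translation while both stains stay normal. Phospho-eIF2α covers just one inhibitory route, and REDD1 abundance reflects production and turnover, either of which may adapt. Imaging shares these limits with blotting.

Sister wells will receive [³⁵S]methionine/cysteine for two hours in complete medium with serum. Background wells will get 100 µM cycloheximide 30 minutes beforehand. Using acid-precipitable counts per cell, we will calculate (target guide − background)/(control guide − background). The second synthetase will count as evidence of specificity only if it slows synthesis comparably.

If KARS1 repression lowers the rate, control cells will spend five days in cycloheximide doses that bracket the deficit, with drug and medium renewed daily. We will repeat this with lactimidomycin and score both nuclear fraction and total YAP.

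A matching YAP shift would mean that reduced translation could account for the images. No shift would argue against general inhibition, while leaving open both selective loss of a regulator and a non-translational role.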